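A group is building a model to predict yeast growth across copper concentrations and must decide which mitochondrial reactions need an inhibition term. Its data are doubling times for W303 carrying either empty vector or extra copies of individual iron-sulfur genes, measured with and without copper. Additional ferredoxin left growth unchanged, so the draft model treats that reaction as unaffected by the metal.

W303 has functional Hap1, which changes what this negative means. As an unproven sketch, let growth follow min(C, L), where C is ferredoxin capacity surviving copper and L is the next limitation. Raising C helps only if C < L, so robust cells can conceal damage. A mild defect could lower C enough, explaining why rescue appears in Hap1-defective BY4741 and vanishes upon complementation. Before omitting the term, remeasure in BY4741, or lower C in W303 with a weakened allele and test barely inhibitory copper. Avoid antioxidant mutants, where extra clusters can cancel or reverse the gain.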